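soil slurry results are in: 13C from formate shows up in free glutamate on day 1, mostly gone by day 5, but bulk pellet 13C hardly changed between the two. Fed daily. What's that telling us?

Most likely, you had an early burst of assimilation, that carbon stayed in the solids, and later feeds added little. Free glutamate turns over quickly and reports recent activity, whereas the pellet keeps a running total, which should have climbed if assimilation had continued.

I'd consider three explanations:

1. The community now oxidises each dose quickly, retaining little, so glutamate's label fades before you sample. Sample sooner after feeding, or feed continuously.
2. Assimilation has stalled because oxygen or nutrients ran short, or because consuming sodium formate raised the pH. Restore aeration, nutrients or buffering as needed.
3. The pellet measurement is masking the biology, since labelled carbonate can dominate it and native soil carbon can hide small gains. Acid-fumigate a subsample and compare it with unlabelled soil. If neither day is clearly enriched, the flat result says little.

The quickest test is to feed a day 5 slurry and measure formate, pH and glutamate labelling at 0, 1, 3, 8 and 24 hours, plus headspace 13CO2 if possible. Rapid formate loss with a brief glutamate peak supports the first explanation, while lingering formate supports the second. Include a sterilised control for abiotic retention.

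Before calling the retained carbon biomass, hydrolyse your saved pellets and look for label in protein amino acids, ideally by GC-C-IRMS.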